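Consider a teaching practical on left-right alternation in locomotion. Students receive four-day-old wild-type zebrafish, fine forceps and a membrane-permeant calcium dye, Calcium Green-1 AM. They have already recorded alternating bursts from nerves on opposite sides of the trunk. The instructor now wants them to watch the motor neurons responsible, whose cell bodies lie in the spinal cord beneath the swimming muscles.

The muscle covering these neurons also contains their axons, the likely route of dye entry. Digging toward the cord could cut that route and expose interneurons to dye. Students should therefore anesthetize each larva, remove just the skin from both flanks, and apply 50 µg/mL dye to the undisturbed muscle for sixty minutes, shielded from light, before rinsing.

Roughly four in five local motor neurons should fill, while sensory neurons take up little. This estimate is provisional and borrowed from Rhod-2 AM; loading that dye in a motor neuron GFP line checks it.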